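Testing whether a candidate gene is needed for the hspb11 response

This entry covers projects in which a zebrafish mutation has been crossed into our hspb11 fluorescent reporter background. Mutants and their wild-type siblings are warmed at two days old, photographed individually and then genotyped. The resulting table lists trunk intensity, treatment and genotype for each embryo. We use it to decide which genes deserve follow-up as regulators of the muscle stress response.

1. Withhold anesthetic from the main comparison until imaging. Sedating embryos early makes them easier to array, but mild heat seems to induce this reporter by way of muscle hyperactivity. Tricaine during the heating hour is enough to flatten the wild-type response, leaving nothing for a mutation to reduce.

2. Prepare heated and unheated groups, both with and without about 640 μM tricaine. Aim for 20–30 embryos of each genotype per group. The anesthetized pair shows whether induction depends on activity.

3. Heat at 48 hours post-fertilization for one hour at 37 °C, then wash all groups into fresh medium. Use small individual wells, which preserve identity while permitting movement.

4. Record twitching during heating. A mutant that cannot move may fail to respond for that reason alone, without the gene regulating hspb11 directly.

5. Wait 4–5 hours for fluorescence to develop, then immobilize the embryos and photograph them in the same orientation. One trunk region covering muscle and notochord is sufficient.

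6. Divide mean heated intensity by mean unheated intensity within each genotype and anesthetic condition, so that baseline differences are not mistaken for induction. Wild types should score above one without tricaine and close to one with it. If unanesthetized wild types stay flat, the run cannot classify mutants.

7. Prioritize mutants that become normally active but induce poorly, since lack of movement is unlikely to explain their result. A muscle calcium indicator can confirm that warming makes their spikes larger or more frequent.

8. Examine birefringence separately under polarized light, because fluorescence does not measure injury. Brief heat can induce the reporter in visibly intact muscle.

9. Confirm mechanistic conclusions with another form of paralysis. The heat evidence covers only one reporter line, anesthetic and regimen, and it does not establish how endogenous transcripts behave under anesthesia.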